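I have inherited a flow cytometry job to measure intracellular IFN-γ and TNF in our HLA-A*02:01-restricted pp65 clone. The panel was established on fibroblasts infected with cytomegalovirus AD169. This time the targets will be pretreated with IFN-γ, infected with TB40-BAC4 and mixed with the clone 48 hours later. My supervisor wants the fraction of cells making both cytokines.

I must pilot recognition before booking the full run, because these targets may elicit only background despite pretreatment. AD169's pp65 surplus probably masked US11, which seems sufficient in TB40-BAC4 even without US2, US3 and US6. I will include AD169 targets and score cytokine-positive fractions as (infected − uninfected) / (peptide-loaded − uninfected). Near zero, with infection confirmed and peptide working, suggests poor presentation. Reports from other labs conflict, and engineered T cells can respond in continuous co-culture, so I will change timing, dose and effectors singly with one stock.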